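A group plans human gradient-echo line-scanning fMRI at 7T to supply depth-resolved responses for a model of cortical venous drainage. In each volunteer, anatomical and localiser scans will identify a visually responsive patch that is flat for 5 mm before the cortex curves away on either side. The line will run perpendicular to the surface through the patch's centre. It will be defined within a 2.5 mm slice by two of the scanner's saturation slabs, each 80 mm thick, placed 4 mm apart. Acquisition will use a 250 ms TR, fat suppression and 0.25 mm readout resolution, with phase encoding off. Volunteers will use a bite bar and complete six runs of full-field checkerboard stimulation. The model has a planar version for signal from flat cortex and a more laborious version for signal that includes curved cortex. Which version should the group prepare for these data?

With phase encoding off, all surviving signal across the slice is summed at each position along the readout. The choice of model therefore depends on whether that signal comes from within the 5 mm of flat cortex. The 2.5 mm slice fits comfortably in one direction. In the other, the nominal 4 mm gap leaves only 0.5 mm on each side.

Motion could consume that margin, although the bite bar should keep it small. Fat suppression limits contamination from the scalp, and the slabs together span 164 mm, enough to cover most heads from side to side. The 0.25 mm readout samples depth finely, but does nothing to restrict the line's width.

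How sharp, then, are the edges of the gap? A saturation pulse has a transition band, and for a given pulse shape its spatial width grows in proportion to slab thickness. A scanner's standard slabs are designed to suppress broad regions. Even a transition of one tenth of the thickness would be 8 mm wide here, extending about 4 mm to either side of each nominal edge. The centre of the line would be partly saturated, while tissue out to about 6 mm from the centre would be incompletely suppressed. Halving that transition would still leave signal beyond the flat patch, which ends 2.5 mm from the centre.

Those flanks contain curving cortex, and a full-field checkerboard will probably activate it too, so its contribution will not cancel against baseline or average away over six runs. As the cortex bends, a single readout position collects different cortical depths and possibly pial veins, whose gradient-echo responses are large. A planar model would attribute this geometric mixing to venous drainage between layers, biasing the very quantity being studied.

The group should prepare the version that includes curved cortex, and weight it by a line profile measured in each volunteer with the slabs on and phase encoding restored. The amount of contamination is uncertain without the pulse's profile, but confinement to 5 mm is unlikely.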